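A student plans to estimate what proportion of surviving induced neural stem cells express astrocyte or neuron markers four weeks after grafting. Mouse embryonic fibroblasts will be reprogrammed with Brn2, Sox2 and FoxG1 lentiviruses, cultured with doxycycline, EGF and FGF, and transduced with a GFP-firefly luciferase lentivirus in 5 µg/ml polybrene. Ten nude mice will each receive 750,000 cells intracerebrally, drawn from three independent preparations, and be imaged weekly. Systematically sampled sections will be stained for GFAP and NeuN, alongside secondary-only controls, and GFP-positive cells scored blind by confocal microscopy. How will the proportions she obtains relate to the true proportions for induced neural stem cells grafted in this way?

A lentiviral reporter integrates into the genome and passes to daughter cells, so GFP identifies the graft and its descendants among the host's own astrocytes and neurons. Luciferase lets her follow survival in the living mouse. At four weeks, confocal optical sections show whether GFAP filaments or a NeuN-positive nucleus belong to a green cell or to a neighbour above or below it. Systematic sampling keeps her from favouring the graft's core or edge, while blind scoring and secondary-only controls guard against generous calls and background staining.

Could the labelling itself change what the cells become? To shift the proportions, it would have to push a substantial share of them towards one fate, or make one type outgrow the other. GFP and luciferase have no role in lineage signalling and are generally well tolerated. The virus integrates at different sites in different cells, so an occasional disruptive insertion is diluted in a mixed population, and a rare overgrowing clone is unlikely to recur in three independent preparations. Polybrene at 5 µg/ml is a routine, temporary exposure that ends before grafting. These cells were also made with lentiviruses in the first place, so one more vector carrying reporters is a small addition beside the reprogramming factors and the brain environment that govern their fate. Any effect should be minor compared with the variation between grafts.

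Her proportions should therefore be good estimates of the true ones, with ordinary sampling error and no reason to expect an appreciable bias in either direction. For each mouse, she should divide the number of GFP-positive cells expressing each marker by the total GFP-positive cells scored for that stain. She can then report the mean GFAP-positive and NeuN-positive percentages with confidence intervals, treating the mouse as the unit and accounting for preparation.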